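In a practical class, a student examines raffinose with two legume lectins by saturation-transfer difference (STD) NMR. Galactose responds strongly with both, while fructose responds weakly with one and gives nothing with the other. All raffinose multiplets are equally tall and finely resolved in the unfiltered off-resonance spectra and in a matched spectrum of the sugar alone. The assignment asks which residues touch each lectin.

**1. Most people would begin by scaling each STD to the strongest one. Is that appropriate here?**

Yes. Calculate (I_off − I_on)/I_off for each resolved proton, divide by the largest value for that lectin, and multiply by 100. If several saturation times are available, use initial build-up slopes to reduce longitudinal relaxation bias.

**2. When would that calculation mislead, and what excludes the problem here?**

It misleads when exchange with the bound state selectively broadens contact protons until their STD cannot be seen. Such protons would be marked as probably involved, and a qualitative description would replace the percentages. Here every multiplet keeps its height and fine structure with either lectin, so no residue has been lost from view.

**3. What should the student conclude?**

Galactose makes the closest contact in both complexes. Fructose shows weak contact with one lectin. With the other it stays sharp and lacks STD, so "no contact detected" is justified. The two percentage maps can be compared directly as relative patterns, although they do not rank affinity.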